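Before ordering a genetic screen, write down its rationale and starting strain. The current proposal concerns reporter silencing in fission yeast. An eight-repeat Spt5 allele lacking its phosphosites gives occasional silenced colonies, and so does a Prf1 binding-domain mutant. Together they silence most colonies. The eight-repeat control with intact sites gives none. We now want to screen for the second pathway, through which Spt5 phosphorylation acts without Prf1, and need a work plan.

1. Hold the order, because the second pathway has not been established. Spt5 normally has eighteen repeats, so the supposed double mutant is a triple mutant. Shortening can create strong synergy while causing no silencing alone.
2. Synthesize an eighteen-repeat allele with every site substituted, and install it at the endogenous locus. This separates site loss from repeat loss.
3. Score all eight combinations of length, site and Prf1 genotype. Matching single mutants at the two lengths cannot vouch for the doubles, and the short unsubstituted array with mutant Prf1 tests whether truncation alone drives the interaction.
4. At each length, compare the double with a + b − ab for independence and max(a, b) for epistasis, where a and b are single-mutant frequencies and background is negligible. Report uncertainty across biological replicates, since low frequencies bring these predictions close together.
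5. Let native length decide the screen. If synergy disappears, the rationale goes with it, and hits might concern tail length instead. If synergy persists, screening is more defensible, although partial-function alleles in one pathway can also synergize.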